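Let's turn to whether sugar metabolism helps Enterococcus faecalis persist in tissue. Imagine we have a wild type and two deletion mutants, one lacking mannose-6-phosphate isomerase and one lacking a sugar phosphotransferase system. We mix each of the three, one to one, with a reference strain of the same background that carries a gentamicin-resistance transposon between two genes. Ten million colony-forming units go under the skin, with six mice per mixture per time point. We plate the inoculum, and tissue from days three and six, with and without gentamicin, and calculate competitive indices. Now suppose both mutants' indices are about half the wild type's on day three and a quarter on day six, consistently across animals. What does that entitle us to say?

I first want to know what distinguishes the reference strain besides the genes of interest. It carries a transposon, which could cost fitness even between genes. But the wild type faces the same reference, so that cost should divide out when I compare indices, and plating the inoculum corrects for unequal starting mixtures.

Does the counting error cancel too? I get the test strain by subtracting resistant colonies from the total, so it doesn't cancel exactly. Suppose only 80% of tissue-stressed reference cells grow on gentamicin. True ratios of 1 and 0.25 would then read as 1.5 and about 0.56, making the defect look smaller. To create a false defect, the mutants would have to grow on the selective plates. E. faecalis has some intrinsic gentamicin resistance, and metabolic mutations can shift it, but a fourfold effect would need about 60% of mutant cells to break through. That is implausible for both mutants at a properly selective concentration, and it would show in the inoculum counts rather than deepen over time.

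I also wonder whether the deletions act through something other than sugar use. Either strain could carry a polar effect or a second mutation, and losing the isomerase could cause sugar phosphate accumulation or alter envelope sugars. Two different lesions giving the same trend make construction accidents unlikely, although complementation would secure each assignment. They don't tell me that the cells are specifically short of fuel.

So I'm entitled to say that both functions contribute to competitive fitness during persistence in this subcutaneous model, with a roughly twofold disadvantage by day three growing to fourfold by day six. That supports a role for sugar uptake and metabolism in tissue. It doesn't show that either gene is essential, that the defect is unique to tissue, or whether the mutants grow more slowly or are cleared faster.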